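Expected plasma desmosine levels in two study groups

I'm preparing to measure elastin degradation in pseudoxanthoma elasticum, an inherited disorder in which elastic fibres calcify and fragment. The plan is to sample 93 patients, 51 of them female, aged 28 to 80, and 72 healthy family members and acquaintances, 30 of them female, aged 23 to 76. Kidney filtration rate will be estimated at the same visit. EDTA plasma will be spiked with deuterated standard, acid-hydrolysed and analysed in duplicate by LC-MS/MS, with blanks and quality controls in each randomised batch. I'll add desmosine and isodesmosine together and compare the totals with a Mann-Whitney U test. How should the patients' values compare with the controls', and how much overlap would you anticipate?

Let's start with what reaches the blood. Desmosine and isodesmosine come from mature, cross-linked elastin, so fragmentation in skin, eyes and arteries should raise their total. Acid hydrolysis lets us count both free and peptide-bound forms. However, the disease progresses over decades, and everyone has a background from normal elastin turnover, so we should expect a modest increment.

Could group composition create that increment? Women make up 55% of patients and 42% of controls. Even a 10% sex effect would shift the comparison by only about 1.3%. Age matters more, since desmosine rises with it, perhaps by roughly 1% a year. We would need patients to average around a decade older to explain a 10% difference. The ranges are offset by only four or five years, and although ranges don't give us means, they don't suggest such a gap. Age could contribute some of the difference, but probably not all.

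What about clearance? Poorer kidney function raises plasma desmosine without extra elastin breakdown. Marked renal impairment isn't typical of this disorder, though, and we have filtration estimates from the same visit. A regression of log desmosine on group, age, sex and filtration rate alongside the Mann-Whitney test will check both concerns.

We should expect patients to run higher, by roughly 10 to 20% at the median, with both groups in the region of a few tenths of a ng/mL. With between-person variation of roughly 25 to 30%, overlap will be extensive: a randomly chosen patient would exceed a randomly chosen control perhaps 60 to 70% of the time, and most patients will fall within the control range. With 93 and 72 participants, the test has a reasonable to good chance of detecting that shift, supporting increased elastin degradation at group level without providing a diagnostic cut-off.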